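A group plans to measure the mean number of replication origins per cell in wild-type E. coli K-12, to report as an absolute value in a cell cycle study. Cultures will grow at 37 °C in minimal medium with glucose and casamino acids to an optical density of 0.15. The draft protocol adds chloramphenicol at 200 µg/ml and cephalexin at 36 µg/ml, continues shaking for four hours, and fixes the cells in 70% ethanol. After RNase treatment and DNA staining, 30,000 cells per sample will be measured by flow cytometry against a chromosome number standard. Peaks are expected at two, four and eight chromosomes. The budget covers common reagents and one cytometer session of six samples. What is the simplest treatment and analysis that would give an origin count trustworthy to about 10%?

We can equate final chromosomes with starting origins only if initiation stops promptly, existing forks finish, and cells stop dividing. Cephalexin at this dose should handle division, apart from some cells already constricting, and four hours is normally ample for wild-type forks. RNase and the chromosome standard take care of RNA background and calibration.

That leaves us with initiation. Chloramphenicol stops new protein synthesis, but a cell that has already accumulated enough DnaA may still fire its origins. Transcription, which helps open oriC, continues, and blocking translation lowers ppGpp and favors stable RNA synthesis. We therefore risk some extra initiations after adding the drug, although labs have reported mixed results on this. The high dose should limit them, but stopping translation harder cannot remove initiator already made.

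Would we notice? Probably not, because a cell slipping from four origins to eight still lands in an expected peak. If the true mean were five and 15% of all cells slipped that way, we would add 0.15 × 4 = 0.6 origins, an error of 0.6/5 = 12%. Counting 30,000 cells would do nothing to reduce that bias.

Rifampicin blocks the transcription needed for initiation while letting forks finish, and it is a common reagent. Its weakness is slow entry into E. coli, which argues for a generous dose. Substantial rifampicin-resistant initiation is mainly a concern in certain mutants.

So let's replace chloramphenicol with rifampicin at 300 µg/ml, added together with cephalexin, and keep the remaining steps. We gate on single cells, multiply each peak's chromosome number by its fraction of cells, and sum. As our one precaution, we use the six samples for three independent cultures, each split between 150 and 300 µg/ml rifampicin. Sharp peaks and means agreeing within about 5% would argue against dose-dependent escape, while a larger gap would mean withholding the accuracy claim. We can expect agreement and be reasonably, though not entirely, confident of reaching 10%.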